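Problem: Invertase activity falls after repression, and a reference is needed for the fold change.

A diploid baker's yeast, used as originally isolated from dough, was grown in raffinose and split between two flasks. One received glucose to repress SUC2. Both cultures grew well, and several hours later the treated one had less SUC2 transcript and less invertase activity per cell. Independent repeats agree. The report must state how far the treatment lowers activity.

Use the untreated flask as the reference. Wash the cells so that glucose from the medium does not interfere with the assay, subtract blanks, and normalize activity to cell number. Divide treated by untreated for each split culture, then report the geometric mean of the ratios with its confidence interval.

An untreated reference becomes doubtful when a gene has been made repressible by exchanging its promoter, often with the second allele deleted. That engineering can weaken function before repression begins, even if growth and transcript look normal. The fold change then misses part of the defect, and the wild-type parent and a native-promoter add-back are needed to recover it.

This yeast is an unmodified isolate, and glucose acts through the promoter that SUC2 has always had. No allele or regulation has been lost, so the untreated flask is itself the wild type. No additional strains are required.

State the sampling time, because enzyme made before the addition persists, and describe the result as the effect of glucose on invertase activity.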